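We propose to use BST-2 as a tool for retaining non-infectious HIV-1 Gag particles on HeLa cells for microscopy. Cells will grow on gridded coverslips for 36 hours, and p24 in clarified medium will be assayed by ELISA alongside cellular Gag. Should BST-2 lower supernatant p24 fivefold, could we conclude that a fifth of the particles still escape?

The inference treats a mixed quantity as though it were pure. That exaggerates the named ingredient, most severely when it is a minority. Commercial histone traditionally regarded as H3, for instance, can be mostly other histones, so its weight overstates the H3 supplied.

Here the mixture is particle-bound and free p24. Since the tether probably acts only on particles, that remaining fifth could be largely soluble, and the authors might reject an efficient trap as leaky.

A fivefold fall in medium can correspond to twentyfold or more in pelleted particles. They should describe it as a change in antigen and a probable lower bound on the particle effect, without converting it to a percentage retained. Because laboratories report mixed results, I request a direct check: centrifuge equal volumes at 23,000 g for three hours, confirm that pellet plus supernatant recovers the input, and compare pellet p24 between conditions after allowing for Gag expression.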